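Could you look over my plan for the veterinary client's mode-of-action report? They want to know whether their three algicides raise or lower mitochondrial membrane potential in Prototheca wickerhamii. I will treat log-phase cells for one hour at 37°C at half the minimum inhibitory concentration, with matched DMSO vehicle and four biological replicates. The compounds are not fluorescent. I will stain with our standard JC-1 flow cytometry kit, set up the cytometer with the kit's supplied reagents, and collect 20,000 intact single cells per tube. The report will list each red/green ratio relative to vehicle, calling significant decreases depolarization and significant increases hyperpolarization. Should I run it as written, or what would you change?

JC-1 kits were designed around mammalian cells, which have no wall, little competing fluorescence, and enough permeability for the dye to reach their mitochondria within minutes. The ratio works because potential is the main thing deciding whether the dye becomes concentrated enough to form red aggregates. The plan depends on how much of that carries over to Prototheca.

The obvious objection to an alga is chlorophyll in the red channel, but Prototheca has none. The compounds are not fluorescent, DMSO is matched, and 37°C suits this species. One hour at half the inhibitory concentration, with gating on intact cells, limits contributions from dying cells. Sporangia vary in size, but a ratio partly compensates, and an hour allows little change in their frequency. Four replicates are reasonable, provided cultures are the statistical unit.

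Dye access is less easily dismissed. Prototheca has a resistant wall that may restrict loading, and lipid stores that may retain a hydrophobic dye. Because aggregation depends on concentration, an algicide that loosens the envelope or impairs efflux could raise the ratio with no change in mitochondrial potential. Such cells could still look intact, and the artifact would reproduce in all four replicates. Reduced uptake could likewise imitate depolarization.

The kit's uncoupler, normally CCCP, helps, but using it only for instrument setup says nothing about drug-treated cells. Adding it to each treatment would expose signal that is independent of potential. Even then, extra dye entering normally polarized mitochondria would give an increase that CCCP abolishes. Loading therefore needs its own check, since a ratio that has stopped changing with staining time is less likely to reflect uptake speed.

I would make two additions. Include a CCCP-treated partner for vehicle and every compound, and use a staining time at which ratios have plateaued in all treatments. Assign a direction only where the ratio plateaus and CCCP collapses it, reporting other results as uninterpretable. Altered loading is a plausible but unproven risk, so even with these checks I would describe changes as consistent with depolarization or hyperpolarization.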